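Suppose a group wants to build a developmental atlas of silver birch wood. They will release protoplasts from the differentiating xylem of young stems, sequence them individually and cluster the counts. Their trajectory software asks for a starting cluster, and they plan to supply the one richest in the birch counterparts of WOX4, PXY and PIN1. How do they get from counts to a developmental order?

Counts give similarities, similarities give a path, and the chosen start gives that path its direction. Direction therefore depends on one label. In poplar, these markers can select rays, reversing their lineage. Findings vary among laboratories, so birch needs its own check.

Rays should favor photosynthesis genes, whereas origins should favor meristem-initiation genes. Score both across clusters and, where feasible, correlate cells with transcriptomes of microdissected birch rays, vessels and fibers. Reject a start enriched only for photosynthesis, retain one showing the opposite pattern as a candidate, and otherwise leave the path undirected.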